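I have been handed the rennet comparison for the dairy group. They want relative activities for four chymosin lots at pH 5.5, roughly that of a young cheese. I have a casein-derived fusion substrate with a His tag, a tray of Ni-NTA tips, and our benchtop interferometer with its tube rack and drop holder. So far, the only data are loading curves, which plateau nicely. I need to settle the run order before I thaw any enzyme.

My instinct is to stay in tubes, but the tag holds poorly at this acidity. Whole substrate would escape into 250 µL and I would credit the loss to chymosin, flattering the weakest lot most. In the 4 µL holder I should get essentially no net loss, presumably through rebinding, though that explanation is untested.

So I will record 30 seconds of tube baseline, saturate the tip in a drop, and rinse off the excess in a tube for 60 seconds. There is no point waiting for that rinse to flatten. Next comes 30 seconds in a fresh buffer drop, which halts the decline and gets the transfer shift out of the way. Then I swap in 4 µL of chymosin in the same buffer.

I will calculate −Δsignal/Δtime over roughly seconds 2 to 10, keeping loading equal and enzyme within the proportional range. Any blank I subtract must come from a drop, since tube drift would overcorrect. Stability is unproven in our buffer, so inactive chymosin goes first. I expect a level line.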